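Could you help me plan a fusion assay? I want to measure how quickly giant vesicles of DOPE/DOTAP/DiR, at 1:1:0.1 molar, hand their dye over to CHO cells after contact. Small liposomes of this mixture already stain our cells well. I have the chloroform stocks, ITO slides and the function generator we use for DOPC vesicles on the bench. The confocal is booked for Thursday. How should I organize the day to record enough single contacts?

The usual plan is to electroform on the bench because these lipids are fluid there, but that will leave you essentially no usable vesicles. Your roughly 5 mol% DiR promotes connections between bilayers from about room temperature upward, which probably stops them from separating. Plasma cleaning and a stronger field alone will not rescue this. Swell near 3 °C, where the complete mixture is lamellar.

Spread 15 µL of 1 mg/mL lipid on nitrogen-plasma-cleaned ITO and dry it under vacuum for 15 minutes. Add a 1 mm spacer and 150 mM sucrose, then apply the field for three hours with the chamber at 3 ± 1 °C. Before Thursday, use cold practice runs to step the amplitude up from your DOPC setting.

To check a batch, transfer some into osmotically matched glucose over avidin-coated glass and look for settled vesicles after 30 minutes at 20 °C. If there are none, check the chamber's actual temperature first.

Then start recording contacts. Keep the warming history identical between batches, since the structures that form on warming appear to persist.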